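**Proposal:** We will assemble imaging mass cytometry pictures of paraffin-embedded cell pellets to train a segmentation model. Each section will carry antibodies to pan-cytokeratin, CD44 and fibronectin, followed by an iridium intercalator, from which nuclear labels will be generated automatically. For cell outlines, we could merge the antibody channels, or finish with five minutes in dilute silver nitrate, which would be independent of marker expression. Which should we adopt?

**Review:** One option only rearranges data, whereas the other adds chemistry to a specimen that already holds the reference stain. An added reagent can change what that reference shows, however far apart their signals lie. Anything derived automatically from the reference inherits the change.

In this project, spurious iridium objects could be labeled as nuclei. The model would learn to find them, and a test set prepared in the same way would reward it for doing so.

Adopt the merged channels. Silver nitrate on an iridium-stained section can precipitate as flakes bearing both metals, for reasons still unknown. This occurs even at 10 µM, and further dilution is not a demonstrated cure. Withholding the silver images from the model would not clean the nuclear labels.

Prepare the sections without silver. For each antibody, calculate (intensity − low)/(high − low), using the 0.5th and 99.5th percentiles as the limits. Clip to between zero and one, average the channels that stain well, and pair that composite with iridium.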